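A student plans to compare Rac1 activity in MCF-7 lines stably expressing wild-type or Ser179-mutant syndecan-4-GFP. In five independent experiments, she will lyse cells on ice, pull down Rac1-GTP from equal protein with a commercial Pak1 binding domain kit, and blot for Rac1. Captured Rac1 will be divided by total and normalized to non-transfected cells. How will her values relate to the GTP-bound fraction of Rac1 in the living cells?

The Pak1 binding domain recognizes the conformation that Rac1 adopts when bound to GTP. With bait in excess, the amount captured rises in proportion to the Rac1-GTP in the lysate. Dividing by total Rac1 corrects for differences in expression, and normalizing to non-transfected cells puts the five experiments on a common scale.

Could the lines differ merely in capture efficiency, or in how much inactive Rac1 sticks to the beads? That would require the lysates to behave differently towards the bait. Here they share a cell background, buffer, protein input and bead amount, and a change at one syndecan-4 residue offers no likely way to alter capture. The bait also strongly prefers Rac1-GTP to Rac1-GDP. A little shared background binding would slightly compress a real difference, but would not create one.

Some GTP is hydrolysed after lysis, and some active Rac1 escapes capture. Prompt, cold handling limits the hydrolysis, and proportional losses common to all samples cancel on normalization. These losses do mean that captured divided by total is not an absolute percentage.

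With bands in the linear range, her values will therefore be approximately proportional to the GTP-bound fraction of Rac1 at the moment of lysis, averaged over the cell population. A value of 2 means that roughly twice as large a share of Rac1 was active as in non-transfected cells.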